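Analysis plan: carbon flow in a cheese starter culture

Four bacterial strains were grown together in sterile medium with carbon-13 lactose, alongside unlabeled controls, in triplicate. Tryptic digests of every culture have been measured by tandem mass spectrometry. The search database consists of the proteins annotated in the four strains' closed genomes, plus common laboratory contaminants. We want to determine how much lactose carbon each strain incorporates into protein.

The usual approach is to search the whole database and rely on decoys to control errors, which can fail when the entries are de novo predictions from the spectra under study. Such a database contains same-mass misreadings tailored to the observed peaks. They can displace correct peptides, so weak predictions must be removed before searching.

Our entries are translated from the closed genomes of the strains we inoculated. None was fitted to a spectrum, so that source of competition is absent and there is no prediction score to filter on. We will use the standard workflow.

1. We will search the complete database with MS-GF+, using tryptic cleavage and reversed decoys, and accept matches at a 1% false discovery rate.
2. We will quantify incorporation with MetaProSIP, using the unlabeled controls for reference identifications.
3. We will attribute label using peptides unique to one strain, treating leucine and isoleucine as identical and requiring three replicated peptides per strain.
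4. We will report each strain's isotope enrichment and its variation among replicates.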